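A parasitologist would expect plasma to make little difference to fosmidomycin, which barely binds plasma proteins. Yet plasma weakens its effect on malaria parasites. The drug shuts down their isoprenoid synthesis, and they import a replacement lipid, probably geranylgeraniol. Any pathway can look less necessary while an alternative stays open.

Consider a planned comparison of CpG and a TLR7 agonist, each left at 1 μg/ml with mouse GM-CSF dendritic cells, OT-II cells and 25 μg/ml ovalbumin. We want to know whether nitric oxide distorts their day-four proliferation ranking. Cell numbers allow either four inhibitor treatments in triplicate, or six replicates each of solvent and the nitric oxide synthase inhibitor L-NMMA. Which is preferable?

The second design interrupts one process and observes only the net result, which a parallel process can preserve. As salvage sustains parasite growth, prostaglandin E2 sustains T cell arrest. Extra replicates would measure a misleadingly small rescue more precisely.

Choose four treatments. The parasite's alternative can be depleted from the medium beforehand, but this one is made during culture and needs its own inhibitor. Use solvent, 40 μM L-NMMA, 10 μM indomethacin against cyclooxygenase, and both, expecting strong rescue only with both. The resulting order need not hold in mice, where sparse evidence favours the agonist that suppresses less without inhibitors. Therefore report proliferation, nitrite and prostaglandin from the solvent arm as well.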